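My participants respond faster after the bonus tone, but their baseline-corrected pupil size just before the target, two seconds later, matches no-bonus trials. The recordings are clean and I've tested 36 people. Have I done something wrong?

Probably not. The faster responses suggest the bonus worked. People seem to prepare just in time and the pupil lags, so it can be dilating faster without yet being larger.

Fit a line to each person's condition averages from about 700 ms before the target to 300 ms after (200 if it could trigger a light reflex), and compare slopes. That window is only a starting point: before comparing, set its start where the pooled trace begins its final rise, then check that modest shifts preserve the effect.

Also plot both whole traces and check three things:

1. See where your baseline falls. If it comes after the tone, you may be subtracting the effect itself. Use the 200 to 500 ms before the tone. If bonus trials are blocked or predictable, compare uncorrected sizes too, because correction removes sustained differences.
2. Look for an earlier dilation. The response to a tone typically peaks at around one to one and a half seconds and can be fading by two. A cluster-based permutation test across the interval avoids picking a window by eye. Label this and the slope analysis exploratory.
3. Check for carryover. With less than about three seconds between feedback and the next tone, the pupil may still be recovering. Add baseline size and previous outcome to a trial-level model.

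If neither slope nor size differs, report the speeding alongside both pupil differences and their confidence intervals. Check accuracy as well, since more errors would suggest people lowered their response threshold. With 36 people you have about 80% power for a within-person effect of d = 0.48, so a small effect remains possible, but I wouldn't recruit more to chase it.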